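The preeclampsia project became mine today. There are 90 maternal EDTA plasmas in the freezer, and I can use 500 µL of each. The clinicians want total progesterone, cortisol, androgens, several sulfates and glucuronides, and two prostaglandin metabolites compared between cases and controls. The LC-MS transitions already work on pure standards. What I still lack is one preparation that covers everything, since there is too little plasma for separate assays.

I have to precipitate, or residual protein may foul the column. Yet much of this hormone is protein-bound, so a direct crash could discard it. Acidifying is tempting, but phosphoric acid can cost recovery. My key step will therefore be digesting with proteinase K first, which probably frees what the pellet would trap.

I will equilibrate the plasma with internal standards for 5 minutes at 4 °C. Next come 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M CaCl2, with no acid, and 15 minutes of vigorous shaking at 37 °C. That brief warmth should be fine, though I would test stability if anyone added parent prostaglandins.

Only then will I add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. The tubes get 10 minutes of shaking and 10 minutes at 3,200 × g, both at 4 °C.

Taking 750 µL of supernatant into 450 µL of water leaves about 25% methanol, weak enough for a conditioned 20 mg HLB cartridge. I will wash with 1 mL of water and 1 mL of 5% acetonitrile, then collect in 1 mL of acetonitrile. MTBE would miss my conjugates, and a strong anion exchanger could hold on to the sulfates.

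The case for digestion is not widely replicated, so I want my own check at three spike levels, with and without enzyme. I will calculate recovery as 100 × (raw area spiked before)/(raw area spiked after), dividing by the transferred fraction, about 0.59, for equal spikes. Internal standard ratios would mask the loss.

Stripped plasma may not mimic native binding, so I also need endogenous yields from pregnant and nonpregnant pools. A time course to confirm a plateau, an enzyme blank and reference plasma will come before any patient tube.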